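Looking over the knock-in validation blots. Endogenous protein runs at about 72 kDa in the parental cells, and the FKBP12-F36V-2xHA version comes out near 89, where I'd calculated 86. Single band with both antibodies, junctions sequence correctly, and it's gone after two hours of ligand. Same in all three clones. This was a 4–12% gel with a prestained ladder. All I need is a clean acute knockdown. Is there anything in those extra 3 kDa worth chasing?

No, I wouldn't chase it. A band at 89 kDa against a predicted 86 is a difference of about 3.5%, comfortably within the sizing error of that gel. Prestained markers are approximate and shift with the buffer system, and tags need not add exactly their calculated mass. The acidic HA tag often makes fusions run a little high.

Your other evidence is much stronger than the size estimate. The junctions are correct, both antibodies see a single band, three clones agree, and the protein disappears with ligand. The absence of a 72 kDa band with the target antibody also means there is no detectable untagged protein left to mask a phenotype.

I'd go straight to the knockdown experiment and set it up this way:

- Use the lowest ligand concentration that gives full depletion. If you haven't titrated it, 10, 50, 100 and 500 nM for two hours covers the usual range for dTAG-13 or dTAGV-1.
- Compare each clone with its own matched DMSO control, and include parental cells with and without ligand. That separates target loss from compound effects and shows whether the tag alone changes your readout.
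- Take the first readout soon after depletion, around two to six hours if the biology allows, because later times accumulate secondary effects.
- Carry two clones through the main experiments and freeze early vials of all three. Favour those whose untreated protein level and growth are closest to the parental line.

Keep a spare well for lysate in the first real experiment, so you can show depletion in the same cells at the same density and time. For the figure, mark the ladder positions and label the band as the tagged protein. The extra 3 kDa needs no explanation.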